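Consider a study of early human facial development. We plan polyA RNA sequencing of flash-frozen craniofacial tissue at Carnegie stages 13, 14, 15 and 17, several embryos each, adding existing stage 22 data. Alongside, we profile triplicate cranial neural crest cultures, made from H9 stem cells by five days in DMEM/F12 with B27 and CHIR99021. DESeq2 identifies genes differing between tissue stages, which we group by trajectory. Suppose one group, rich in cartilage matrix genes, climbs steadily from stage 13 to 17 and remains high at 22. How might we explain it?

We would explain this group most simply as the onset of cartilage formation in the developing face and skull base. Between stages 13 and 17, roughly the fifth and sixth weeks after fertilisation, mesenchyme derived largely from neural crest condenses and begins to differentiate into chondrocytes. SOX9, with SOX5 and SOX6, drives matrix genes such as COL2A1, COL9A1 and ACAN. By stage 22, Meckel's cartilage and the nasal and cranial base cartilages are well established and still growing, so we expect expression to remain high.

Because we sequence bulk tissue, the rise probably reflects both a growing share of cartilage cells and more matrix transcription per cell, and either fits this explanation. We might wonder about a batch effect in the existing stage 22 data, but the climb occurs entirely within our own series, so such an effect could alter the apparent height of the plateau without creating the trend. Our five-day neural crest cultures represent an earlier state, and we would expect them to express the mature matrix genes only weakly.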